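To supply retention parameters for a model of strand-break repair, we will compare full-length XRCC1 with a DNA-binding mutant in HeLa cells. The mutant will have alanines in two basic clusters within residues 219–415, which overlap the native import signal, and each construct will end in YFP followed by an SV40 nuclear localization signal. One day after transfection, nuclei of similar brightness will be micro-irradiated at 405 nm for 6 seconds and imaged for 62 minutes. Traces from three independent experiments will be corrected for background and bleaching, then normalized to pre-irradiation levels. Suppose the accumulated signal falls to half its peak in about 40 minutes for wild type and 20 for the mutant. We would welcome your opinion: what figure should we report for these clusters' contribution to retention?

The signal at an irradiated site reflects XRCC1 continually binding and leaving while repair and poly(ADP-ribose) turnover remove its binding sites. Its decline therefore measures net retention, and comparing constructs at matched brightness and dose isolates the effect of the substitutions.

Could YFP or the basic SV40 signal distort that comparison? They would have to block the DNA-binding region or substitute for the lost clusters. Both sit at the C terminus, over 200 residues from that region, and are identical in the two constructs. Any weak DNA affinity from the short signal would tend to narrow the gap, and is an implausible source of a twofold difference. The signal also usefully keeps the mutant nuclear.

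Report that the clusters prolong retention about twofold: mutating them shortens the half-time from about 40 to 20 minutes, a 50% reduction. If the decays are approximately exponential, the model's apparent loss constants are 0.017 per minute for wild type and 0.035 for the mutant. Give the ratio with an interval calculated across the three experiments.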